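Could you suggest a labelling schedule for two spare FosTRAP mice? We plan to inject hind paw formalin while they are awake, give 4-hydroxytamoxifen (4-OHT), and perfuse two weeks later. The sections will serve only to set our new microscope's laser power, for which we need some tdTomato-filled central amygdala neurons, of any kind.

You might worry about dim cells, but two weeks is ample for tdTomato to accumulate.

Your plan does resemble those in which delivering a stimulus excites the very region being studied. Handling and puncture activate the central amygdala, so early 4-OHT can tag those cells, raise saline control counts and obscure formalin's contribution. For that to mislead anyone, though, a conclusion has to depend on why the cells were tagged.

Yours doesn't. Some of your neurons may well be responding to the needle, but they make the same fluorescent protein and will serve equally well for adjusting a laser. Use the usual timing, near peak Fos. Give freshly prepared 4-OHT at 50 mg/kg intraperitoneally about an hour after formalin, and perfuse as planned.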